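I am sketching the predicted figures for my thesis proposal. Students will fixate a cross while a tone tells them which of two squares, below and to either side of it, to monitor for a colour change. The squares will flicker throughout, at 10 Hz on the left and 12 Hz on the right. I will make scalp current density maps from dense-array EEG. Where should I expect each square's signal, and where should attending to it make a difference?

The place where a tagged response is strongest need not be the place where attention changes it. For your display, expect the left square's 10 Hz response to peak over the right hemisphere, with its attention-related rise in evoked power and inter-trial coherence over the left. Expect the reverse for the right square. Testing only the strongest electrodes, even ones picked from both conditions combined, would leave those increases unexamined.

For each student and frequency, subtract the unattended map from the attended map for both measures. Test the differences over the full scalp with a two-tailed cluster-based permutation test, using 1,000 permutations. Then compare the difference at the pooled peak with that at its mirror sites, in the tagged and nearby bins. A reliably larger mirror difference, limited to the tag and shared by coherence, shows that the peak understates the effect. A broad alpha power difference without a coherence gain suggests spontaneous alpha.

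For the proposal, draw attended, unattended and difference panels for each square, with contralateral peaks in the first two and an ipsilateral increase in the third.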